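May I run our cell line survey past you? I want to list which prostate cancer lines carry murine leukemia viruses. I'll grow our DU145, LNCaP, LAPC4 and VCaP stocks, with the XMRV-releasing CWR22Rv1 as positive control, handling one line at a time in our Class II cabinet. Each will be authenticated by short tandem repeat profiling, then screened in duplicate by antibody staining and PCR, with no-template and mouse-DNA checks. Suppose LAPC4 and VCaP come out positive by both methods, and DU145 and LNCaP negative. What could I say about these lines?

You could say that your stocks of LAPC4 and VCaP carry MLV and that your DU145 and LNCaP have none detectable, but you couldn't yet list that as a property of the lines.

These viruses spread readily between cultures, and CWR22Rv1 sheds plenty. Handling lines separately helps now, but can't undo earlier exposure, and neither STR profiling nor mouse-DNA checks would reveal virus transfer. Both positives were established through mouse xenografts, so long-standing infection is plausible, though two negative neighbours don't prove it.

I'd sequence the viruses and test fresh repository or originator vials before culturing them. A virus distinct from XMRV, also present in those vials, would justify listing the lines.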